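Lead acetate paper above a bacterial culture can darken more after adding aminooxyacetate, supposedly an inhibitor of sulfide production. My reading says that it probably disables sulfide-consuming enzymes that use the same cofactor as its target, leaving other sources running.

In Arabidopsis petals, repeated iodide treatment to clear hydrogen peroxide also raises the superoxide signal, for reasons nobody knows. Altered cell shapes might reflect either change. The shared pattern is that one reagent moves two things behind one outcome.

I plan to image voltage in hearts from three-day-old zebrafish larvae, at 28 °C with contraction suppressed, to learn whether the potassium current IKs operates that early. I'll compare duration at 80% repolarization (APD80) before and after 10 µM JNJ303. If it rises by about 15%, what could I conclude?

I too would be inferring a single process from a reagent's overall effect. APD80 is my darkened paper, and another current could be my unmeasured superoxide. If changing it delays repolarization, I might date the onset of IKs too early.

JNJ303 is very weak against zebrafish Kv7.1/KCNE1, with an IC50 beyond 100 µM. Adult ventricles nevertheless lengthen by about 16% at my dose, probably off-target. I can only suspect the same action in larvae, but I could report nothing beyond prolongation.

Before claiming IKs, I'll check for growth in APD80 − APD25 and for a stronger response once E4031 has blocked IKr. In adults, JNJ303 produces neither detectably. I'll run chromanol 293B, which does inhibit the fish channel, through both tests, starting at 100 µM with time-matched controls, since the adult patterns may not hold in larvae.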